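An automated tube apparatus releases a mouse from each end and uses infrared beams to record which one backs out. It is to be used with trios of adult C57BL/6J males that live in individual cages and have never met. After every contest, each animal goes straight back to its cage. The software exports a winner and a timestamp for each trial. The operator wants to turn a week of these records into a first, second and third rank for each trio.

Let p be the probability that one mouse beats another. For independent contests, the same animal wins twice running with probability p² + (1−p)². An established relationship puts p near zero or one, so winners repeat. Without one, p may lie nearer one half, where winners repeat only half the time. The software produces a ranking in either case.

Something must therefore establish the relationship. Brief tube meetings, automated or manual, probably supply too little territorial interaction, so expect these strangers to keep swapping places over a week. The procedure follows from supplying that interaction first.

1. To limit other differences, choose males from different litters, within two weeks of age and about two grams. House them singly for five to seven days beforehand and throughout.
2. Because each mouse should be both resident and intruder, let every pair meet once in each home cage, for 30 to 60 minutes under dim red light. There are n(n−1)/2 pairs and thus n(n−1) encounters, or six per trio.
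3. Time fleeing, avoidance, curling up and upright fending. With opponents' defensive durations A and B, the ratio A/(A+B) cancels the encounter's overall intensity. Higher values predict lower rank, whereas attacks and weight in matched groups are poor guides.
4. Run two tube round robins daily for at least seven days, reversing the order in the second, and track Elo ratings.
5. Score stability between round robins from zero, when all ranks change, to one, when none do. Count each pair's consecutive repeats, resetting to zero at reversals and capping at three. Compare both with simulations using p = 0.5.
6. Accept ranks only after they remain unchanged for at least four round robins.

The biological premise rests on C57BL/6J males in one laboratory, and findings elsewhere are mixed. Check it on your apparatus with time-matched, tube-only trios.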